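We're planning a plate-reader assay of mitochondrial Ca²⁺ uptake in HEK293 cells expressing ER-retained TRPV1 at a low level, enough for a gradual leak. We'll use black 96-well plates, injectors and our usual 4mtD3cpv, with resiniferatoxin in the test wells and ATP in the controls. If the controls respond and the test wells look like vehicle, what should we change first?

Best answer: Consider how little may accumulate when something is let out gradually and constantly retrieved. An assay can handle a sudden flood well and still lose that small remainder in its noise.

In your wells, SERCA does the retrieving, and averaging responsive cells with unresponsive ones will shrink the signal further. Good ATP wells could thus persuade you that a false negative was real. This happens with 4mtD3cpv in H9c2 imaging, probably in part because it binds too little Ca²⁺ near resting levels. Whether it happens in your plates needs checking.

Change the sensor first, accepting the loss of the ratio for the sensitivity of mito-R-GECO1. Next, run a dose series up to 10 µM resiniferatoxin, with ER-sensor wells to verify release, since nanomolar potency isn't assured at the ER. Include vehicle and matrix pH controls. Finally, inject and read only a few wells at a time, every 5 seconds for several minutes, normalising each to its own baseline. If you dose the whole plate together, the last wells may be read 30 minutes later, by which time the rise in H9c2 cells has already become a fall.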